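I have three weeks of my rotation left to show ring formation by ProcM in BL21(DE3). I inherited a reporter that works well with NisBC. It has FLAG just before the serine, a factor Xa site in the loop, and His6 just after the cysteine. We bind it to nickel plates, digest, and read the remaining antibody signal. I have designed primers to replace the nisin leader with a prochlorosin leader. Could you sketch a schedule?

Replace FLAG with HA in the same round of cloning as the leader. The enzyme encounters the tags as part of its substrate, so success with NisBC does not qualify this core for ProcM. With strongly acidic FLAG beside the ring, active ProcM can appear dead, whereas the less charged HA can allow cyclization.

In week one, build the HA construct and your planned FLAG construct. You need both because the preference is thinly documented and might differ in your layout. From the HA construct, also make serine-to-alanine, cysteine-to-alanine and serine-to-threonine variants.

In week two, express everything, including cultures without ProcM. Capture on nickel and probe with the appropriate antibody. Divide each digested signal by its mock-digested partner and multiply by 100. The alanine and enzyme-free samples define background. Lower but persistent resistance with threonine argues for enzymatic closure, because dehydrated threonine cyclizes less readily on its own.

Use week three for repeats or, if neither tag works, for checking a natural ProcM substrate by mass and fragmentation.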